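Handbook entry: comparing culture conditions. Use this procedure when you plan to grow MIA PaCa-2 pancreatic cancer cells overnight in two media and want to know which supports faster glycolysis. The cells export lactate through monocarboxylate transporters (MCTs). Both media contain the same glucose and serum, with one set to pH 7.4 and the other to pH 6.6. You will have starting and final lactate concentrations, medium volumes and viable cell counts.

The media differ in pH, and acidic medium acidifies the cytoplasm, which slows glycolysis itself. In pancreatic lines, an internal drop from 7.2 to 7.1 costs about a fifth of the flux.

External acid also inhibits MCTs, which may recall a different problem. Drugs that partly block these carriers barely lower sustained output in highly glycolytic pancreatic cultures. Labs differ on that result, so drug experiments need a check in the line concerned. Here production really falls, whatever happens to transport, and the ordinary comparison applies.

1. Subtract starting from final lactate and multiply by volume, because serum brings some lactate with it.
2. Divide by elapsed time and average viable cell number, because the cultures may grow at different rates.
3. Compare the rates between media. You need no permeability measurement, because you are making no claim that export is the limiting step.
4. Report lower output per cell at pH 6.6 as slower glycolysis, since overnight release reflects what the cells made.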